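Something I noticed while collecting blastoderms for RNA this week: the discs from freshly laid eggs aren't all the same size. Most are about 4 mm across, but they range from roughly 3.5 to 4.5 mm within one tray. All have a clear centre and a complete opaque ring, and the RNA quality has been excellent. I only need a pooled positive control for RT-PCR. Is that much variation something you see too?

Yes, that much variation is normal. Blastoderms in freshly laid chicken eggs are around 4 mm across, and half a millimetre either way is unremarkable. Hens differ, and eggs spend different lengths of time in the shell gland and cool at different rates, so embryos are laid at slightly different sizes and stages.

Appearance is a better guide than diameter. A clear centre with a complete opaque ring is the area pellucida surrounded by the area opaca, just as you'd expect in a fertile egg at around stage X. The ones to leave out have only a small, irregular white spot, often with vacuoles, which usually means the egg is infertile.

For a positive control, pool them all without sorting by size. Small stage differences won't matter for genes normally expressed at lay, and five to ten discs are usually plenty. Since your RNA is already excellent, keep the collection method as it is.

Make enough for the whole project, store the RNA in single-use aliquots at minus 80°C, and keep a working batch of cDNA at minus 20°C. Test the pool once with each primer pair alongside a no-RT control, and you'll have the same dependable reference for every run.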